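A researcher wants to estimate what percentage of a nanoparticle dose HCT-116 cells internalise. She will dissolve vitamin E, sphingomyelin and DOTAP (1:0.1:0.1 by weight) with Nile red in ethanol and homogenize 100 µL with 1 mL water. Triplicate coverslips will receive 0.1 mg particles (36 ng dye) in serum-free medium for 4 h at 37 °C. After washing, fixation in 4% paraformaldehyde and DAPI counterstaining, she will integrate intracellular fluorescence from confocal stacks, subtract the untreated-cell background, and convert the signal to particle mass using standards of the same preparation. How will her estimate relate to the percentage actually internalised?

Converting fluorescence to particle mass assumes that the dye stays with the particles and is equally bright in cells and standards.

The first assumption is doubtful because Nile red is simply dissolved in the oil. It is a small, moderately lipophilic dye that exchanges readily through water and on contact with membranes, unlike long-chain carbocyanines such as DiR, which are much better anchored. Four hours at 37 °C allows ample transfer into cell membranes and lipid droplets, and cationic DOTAP encourages close contact. Omitting serum removes competing acceptors but leaves the cells as a sink. Washing, fixation and confocal sectioning cannot distinguish transferred dye from dye inside particles, and untreated cells correct only for autofluorescence.

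The size of the error depends on how transfer compares with true uptake. As a rough estimate, a few hundred thousand cells contain several to ten micrograms of lipid, against 100 µg of particles, so partitioning alone could move a few percent or more of the dye into cells. Just 1.8 ng would read as 5% uptake. This would be minor only if the cells took up a large share of the dose, whereas uptake of a few percent is more plausible.

Brightness adds a further error. Nile red's spectrum and yield depend strongly on its surroundings, so standards in vitamin E will not reliably calibrate dye in cellular lipid droplets, where it is particularly bright. The size of this bias depends on the detection window, and it cannot be expected to offset transfer.

Her estimate will most likely overstate the percentage internalised, possibly severalfold, because it measures dye delivery with or without particle entry. The exact factor cannot be recovered from these images. She should use a covalently labelled, nonexchanging lipid tracer, verify its retention against acceptor liposomes, and exclude surface-bound signal. A matched free Nile red control would show whether the same staining arises without particles.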